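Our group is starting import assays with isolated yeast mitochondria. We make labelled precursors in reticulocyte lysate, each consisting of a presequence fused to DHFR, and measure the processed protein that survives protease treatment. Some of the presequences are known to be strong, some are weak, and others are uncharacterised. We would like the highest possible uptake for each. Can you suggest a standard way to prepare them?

Choose the preparation by presequence. The familiar routine of ammonium sulfate precipitation and 8 M urea unfolds DHFR, but probably also removes the cytosolic targeting factors that strong presequences attract. Applied to everything, it can make a strong presequence look no better than a weak one.

Leave strong precursors, such as Su9 and Oxa1 fusions, in neat lysate. Have the mitochondria already warmed to 30°C in import buffer with 2 mM ATP and 2 mM NADH, then pipette the lysate straight in and mix. Avoid making a working dilution, in which precursor can aggregate.

Denaturation is worth trying for weak presequences, such as that of Atp5. Test the uncharacterised ones both ways, because length does not establish strength and this guidance rests on few substrates. Divide one translation, denature one part, and import both for your intended time. Digest with proteinase K, including a control without membrane potential. Efficiency equals protected mature signal divided by input precursor signal, multiplied by the ratio of precursor methionines to mature methionines. For maximum uptake, however, decide by absolute protected signal.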